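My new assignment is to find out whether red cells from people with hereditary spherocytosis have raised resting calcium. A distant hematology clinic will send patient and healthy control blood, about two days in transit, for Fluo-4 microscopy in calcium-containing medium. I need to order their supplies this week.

Even healthy cells brighten within three days in room-temperature heparin or EDTA, whether through calcium or altered dye behavior. I'll therefore start with citrate-phosphate-dextrose-adenine (CPDA) tubes, 4°C shippers and a 72-hour deadline. That protection isn't established for patient cells, and experience varies by lab. Healthy travel controls can't expose patient-specific deterioration, so I'll invite several patients and controls here and compare their stored and newly drawn blood in a single session. If signal and hemolysis agree closely, I'll ship that way. If no handling manages that, I'll measure at the clinic.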